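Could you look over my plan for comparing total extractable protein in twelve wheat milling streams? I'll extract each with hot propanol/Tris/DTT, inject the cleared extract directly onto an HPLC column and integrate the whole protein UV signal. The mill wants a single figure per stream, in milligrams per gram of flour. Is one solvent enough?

Yes, it is. This solvent needs a second thought when the aim is to quantify amylase/trypsin inhibitors by LC-MS/MS after acetone precipitation. In some wheat flours, that route gives lower inhibitor totals than ammonium bicarbonate, though findings vary among labs and anyone measuring those proteins should try both.

You are measuring bulk protein directly in the extract. At that stage it holds roughly as much as sequential Osborne fractionation yields, whereas bicarbonate would leave most of the gluten behind.

Extract 50 mg of each stream twice, for 30 minutes at 60°C, with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) containing 1% DTT. Centrifuge at 3,750 × g for 25 minutes and bring the combined supernatants to 2 mL. Subtract a solvent blank and convert the protein peak area to concentration with a suitable calibrant. Multiply mg/mL by 2 mL and divide by 0.050 g.

Go ahead with propanol for all twelve streams.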